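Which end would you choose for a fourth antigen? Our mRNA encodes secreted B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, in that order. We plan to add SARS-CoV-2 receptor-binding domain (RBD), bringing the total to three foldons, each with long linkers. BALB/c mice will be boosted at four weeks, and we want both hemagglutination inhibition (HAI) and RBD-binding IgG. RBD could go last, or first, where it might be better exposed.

People will warn you about repeated foldons, but you have three, and chains with three are immunogenic.

I'd look instead at what each choice does to the domains already there. Extending a protein converts one of its ends into an internal junction. If the domain at that end needs it free in order to mature, no length of spacer will supply what was lost.

For you, the choice is between attaching something after H1 and attaching something before B HA. You couldn't tell from first principles which is safer, but in mice the first preserves all three HAI responses, whereas the second lowers B titers. H3 can fall as well, although its immediate neighbors stay the same. B HA may require a correctly processed N-terminus to trimerize, but that is untested, and the evidence comes from a single B strain. RBD-binding IgG appears similar at either end, so you would be giving up influenza responses for no evident gain.

Build signal peptide, B, H3, H1, RBD. B HA should lead and additions should go at the C-terminus, because foldons don't make the positions equivalent. Check that the protein is secreted intact, then immunize alongside your existing fusion and run HAI against every strain. For each, subtract the control's mean log2 titer from the candidate's to get d, and report the geometric mean ratio, 2^d, with its confidence interval.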